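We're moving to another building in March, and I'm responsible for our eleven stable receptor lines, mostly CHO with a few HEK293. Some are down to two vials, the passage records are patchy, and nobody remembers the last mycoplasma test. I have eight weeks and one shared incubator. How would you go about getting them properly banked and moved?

I'd rebank in two or three staggered batches, starting with the scarcest and least replaceable lines, and finish by week six to leave room for failures.

- This week, inventory the vials, confirm each line's selection antibiotic, order mycoplasma tests and book the transport.
- Thaw one vial per line, keeping the other frozen. Restore selection after a day or two of recovery.
- Treat everything as potentially infected, using filter-cap flasks, separate medium bottles and one line in the hood at a time. Test by PCR on medium that has sat on dense cells for two to three days.
- Discard positives if replaceable. Otherwise, treat them away from the shared incubator, allowing about two weeks plus two untreated weeks before retesting.
- Freeze about ten vials per clean line, at 1 to 2 million cells each in serum-containing medium with 10% DMSO. Cool at 1 °C per minute and transfer to nitrogen the next day.
- Test-thaw one vial and run a reference agonist curve, since retained function matters more than passage history. Record the old passage as unknown and count from this bank.

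Move the vials in a charged dry shipper on two trips, with every line split between them, once the destination tank is cold and monitored. Leave two vials of each with another lab as insurance.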